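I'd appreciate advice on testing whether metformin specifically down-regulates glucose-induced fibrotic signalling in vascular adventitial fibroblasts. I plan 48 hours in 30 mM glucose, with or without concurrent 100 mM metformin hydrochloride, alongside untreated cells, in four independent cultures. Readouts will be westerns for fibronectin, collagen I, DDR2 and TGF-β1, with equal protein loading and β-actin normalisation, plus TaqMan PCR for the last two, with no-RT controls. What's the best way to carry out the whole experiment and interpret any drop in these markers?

My first thought is whether a drop could simply mean dying cells. At around 10 µM, near therapeutic plasma levels, I wouldn't expect metformin toxicity, but 100 mM is ten thousand times that. Low millimolar concentrations already inhibit mitochondrial respiration in many cultured cells, so 48 hours at this dose will probably cause severe energy stress, suppressed translation and substantial death. Equal loading and β-actin won't rescue the comparison, because actin is long-lived while cellular procollagen depends on continuing synthesis.

Then I consider the salt. Metformin hydrochloride at 100 mM adds roughly 200 mOsm/kg to medium of about 300, enough to disturb transcription and survival by itself. I'd therefore expect the markers to fall without showing anything specific about glucose signalling.

So I'd first check whether 100 µM was intended, or whether 100 mM is the stock. I'd pilot 10, 30, 100 and 500 µM for 48 hours, keeping doses that preserve cell counts and membrane integrity. Then I'd run the four cultures in 5.5 and 30 mM glucose, each with and without metformin, plus 5.5 mM glucose with 24.5 mM mannitol. The planned westerns and PCR can stay, with a total-protein stain and a stable reference transcript. If glucose raises the markers beyond mannitol, and metformin blunts that rise in healthy cells while largely sparing baseline expression, I'd conclude that it suppresses the glucose-induced fibrotic response. I couldn't conclude that from a drop at 100 mM.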